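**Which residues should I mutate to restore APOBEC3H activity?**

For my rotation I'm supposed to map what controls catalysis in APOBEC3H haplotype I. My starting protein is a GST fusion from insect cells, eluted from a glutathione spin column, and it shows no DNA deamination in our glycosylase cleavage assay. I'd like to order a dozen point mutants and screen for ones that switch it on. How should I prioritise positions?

**Best answer:** A screen built on that blank could credit mutations with restoring catalysis when they merely help the protein survive purification. Your starting fusion may already work, because elution can abolish its detectable activity. Before ordering anything, bind fresh protein, wash, and immediately incubate the suspended beads with 100 nM substrate for two hours at 37°C. Put the supernatant through your cleavage assay, including E56A and glycosylase-free controls. Evidence for this loss is limited, so test equally loaded eluate from the same preparation. If the beads work, there is nothing to switch on.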